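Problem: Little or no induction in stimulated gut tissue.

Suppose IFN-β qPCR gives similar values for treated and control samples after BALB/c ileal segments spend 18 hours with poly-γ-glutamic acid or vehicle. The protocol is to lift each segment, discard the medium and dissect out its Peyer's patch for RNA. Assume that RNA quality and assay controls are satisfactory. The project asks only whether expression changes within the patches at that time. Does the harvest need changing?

Check first whether the tissue of interest reached the extraction tube. Throwing away medium causes trouble when the question is whether the explant responds anywhere. Under these conditions, IFN-β mRNA rises in villi shed during culture, and a harvest of the segment alone misses that rise.

This project concerns only the patches. They stay on the segment, so dissecting them from the lifted tissue supplies the right sample. RNA from floating villi would answer a different question.

Analyze the data in the ordinary way. Subtract the reference Cq from the IFN-β Cq for each patch to obtain ΔCq, and calculate fold change as 2^−(treated ΔCq − control ΔCq). Summarize across mice with a confidence interval.

A value near one is the expected outcome. Although patches contain many cells positive for TLR4, a receptor this polymer activates, they show no clear IFN-β response to it at 18 hours. Leave the harvest as it is, and report no clear induction within Peyer's patches at that time.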